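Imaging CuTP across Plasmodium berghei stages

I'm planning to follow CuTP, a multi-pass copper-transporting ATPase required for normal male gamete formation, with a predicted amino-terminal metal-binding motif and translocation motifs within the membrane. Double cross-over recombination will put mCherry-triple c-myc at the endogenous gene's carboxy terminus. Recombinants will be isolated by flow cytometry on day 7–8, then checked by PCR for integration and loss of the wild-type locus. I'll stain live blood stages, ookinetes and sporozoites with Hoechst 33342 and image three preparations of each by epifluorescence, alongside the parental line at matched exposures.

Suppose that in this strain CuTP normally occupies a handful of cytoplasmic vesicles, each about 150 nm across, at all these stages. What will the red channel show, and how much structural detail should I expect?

The red channel reports mature mCherry, blurred by the optics, plus any background. With emission near 610 nm and a 1.4 NA objective, lateral resolution is roughly 270 nm and axial resolution roughly 700–900 nm. A 150 nm vesicle can therefore be detected, but will look barely wider than a point source.

Could something else give red dots? Haemozoin-associated signal and autofluorescent mosquito debris are candidates, but they would have to rival the tag in brightness and distribution across all three stages, and sporozoites have no pigment. Your parental line at matched exposures shows what you would see with no fusion present. Hoechst should contribute essentially nothing through a normal mCherry filter set.

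Could the signal be too faint? Endogenous transporters may be scarce, but concentrating the protein into a few vesicles favours contrast, and mCherry tolerates mild acidity. The carboxy terminus should face the cytosol anyway. I would take the red image first and keep exposures short enough to limit movement blur.

The tag could also disturb function or sorting. However, it is away from the amino-terminal metal-binding motif and the membrane translocation sites, and nothing given suggests that a free carboxy terminus is needed. Because the fusion replaces the only copy, normal exflagellation and ookinete production would be good evidence that it works.

I would expect a few discrete, possibly dim red puncta in the cytoplasm at each stage, distinct from the Hoechst-stained nuclei and absent from the parental line. Each will appear roughly 300 nm across, with close neighbours merging into brighter or elongated spots, especially in small blood stages. You can describe their distribution and give a minimum count, but you will not resolve their true diameter, their shape, or membrane from lumen.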